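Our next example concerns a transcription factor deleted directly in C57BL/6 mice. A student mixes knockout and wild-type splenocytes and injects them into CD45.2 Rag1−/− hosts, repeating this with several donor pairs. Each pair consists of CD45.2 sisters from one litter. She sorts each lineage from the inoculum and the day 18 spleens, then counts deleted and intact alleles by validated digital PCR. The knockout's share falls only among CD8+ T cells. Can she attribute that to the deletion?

Yes, she can. You would hesitate if her competitor were CD45.1, because that background alone can put CD8+ cells severalfold ahead in these hosts while other lineages stay even. She would then need a matched transfer of two wild-type donors as her baseline.

But her donors are CD45.2 littermates, so there is no congenic difference between them. She proceeds normally, dividing each lineage's final knockout-to-wild-type ratio by its starting ratio, taking log2, and averaging within donor pairs. A confidence interval across pairs that lies below zero supports a competitive defect caused by the deletion.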